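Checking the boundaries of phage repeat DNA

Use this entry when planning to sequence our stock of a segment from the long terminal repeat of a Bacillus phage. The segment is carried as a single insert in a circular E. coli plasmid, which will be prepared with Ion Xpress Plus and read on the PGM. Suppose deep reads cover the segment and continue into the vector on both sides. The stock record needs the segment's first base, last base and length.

1. Identify what is being measured. Ion Torrent read-edge peaks can fall about 75 bp inside the virion DNA ends of Bacillus phages with long terminal repeats, which is why those ends need run-off Sanger sequencing. This insert sits in a circle, and reads cross both of its boundaries.
2. Assemble the plasmid and align it to the empty vector, because the junction sequences define the insert wherever individual reads stop.
3. Record the first and last insert bases from the consensus, and enter the length as last − first + 1.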